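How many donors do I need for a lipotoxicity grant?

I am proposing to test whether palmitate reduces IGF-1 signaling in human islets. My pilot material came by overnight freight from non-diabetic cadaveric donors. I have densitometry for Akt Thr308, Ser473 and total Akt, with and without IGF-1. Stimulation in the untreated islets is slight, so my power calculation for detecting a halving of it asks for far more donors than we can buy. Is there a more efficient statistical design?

Pilot data like yours often arise because islets are already resistant when they reach the bench. The stress of isolation, transport or culture may keep mTOR and S6K1 switched on, and their feedback on IRS proteins cuts the link between receptor and Akt. You may therefore be budgeting to detect half of almost nothing. Neither better statistics nor more IGF-1 is likely to fix that.

Repeat the pilot with the feedback relieved, using MSDC-0160, which activates AMPK and lowers mTOR activity.

Give each shipment a night at 37°C in CMRL-1066, 10% serum and about 5 mM glucose. Handpick groups of 150 islets into 1 mL of this medium, without starvation or lithium. Assign them to vehicle, 100 ng/mL IGF-1, MSDC-0160, or the two together, trying the drug at 10, 20 and 50 µM. After 90 minutes at 37°C, wash in cold buffer and lyse by sonication with phosphatase and protease inhibitors present.

For every donor and site, calculate:

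Fold response = (phospho-Akt/total Akt in the sample) ÷ (phospho-Akt/total Akt in vehicle).

Adopt the lowest concentration at which the pair clearly outperforms both vehicle and IGF-1 at Thr308 and Ser473. S6 phosphorylation at Ser235/236 should fall relative to total S6; otherwise, revisit the concentration. A group pretreated with LY294002 should lose the Akt response.

Next, test palmitate against that restored signal and base your power calculation on the within-donor differences in log fold response. State in the grant that you are measuring inhibition in sensitized islets, because the drug could mask any effect of palmitate that runs through mTOR.

Not every lab sees this resistance or its reversal, and the supporting evidence is limited, so get your effect size from your own preparations. Try starving some islets and pulsing them briefly with IGF-1 too. A dependable response there would let you do without the drug.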